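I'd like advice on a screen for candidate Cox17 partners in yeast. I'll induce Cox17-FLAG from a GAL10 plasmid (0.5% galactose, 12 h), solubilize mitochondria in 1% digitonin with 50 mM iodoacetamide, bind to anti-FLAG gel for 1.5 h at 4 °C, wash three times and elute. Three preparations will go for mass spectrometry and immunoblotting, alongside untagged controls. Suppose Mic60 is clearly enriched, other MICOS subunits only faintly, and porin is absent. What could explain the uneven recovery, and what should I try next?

Uneven recovery is informative because digitonin generally preserves MICOS. If Cox17 captured the whole complex efficiently, its subunits should appear at broadly similar fractions of their inputs. Strong Mic60 with faint companions instead suggests contact at or near Mic60, whose large domain faces the intermembrane space where Cox17 resides. The other subunits could be carried along indirectly and partly lost in washing, or Cox17 could favour Mic60 outside the complete complex.

One concern is that overproduction creates the association. Extra bait can raise the occupancy of a weak site, so the yield may overstate the native interaction. To explain the entire result, however, it would have to produce selective binding to one protein in Cox17's own compartment. The untagged controls exclude resin binding, absent porin argues against general membrane carryover, and iodoacetamide suppresses disulfides formed during solubilization. A wholly artificial association is therefore the less likely reading, and overproduction alone does not explain the preference for Mic60.

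Detection bias also deserves consideration. Mic60 is large and yields many peptides, whereas Mic10 and Mic12 yield few, which could produce a severalfold difference in raw mass spectrometry signal. This explanation falls away if immunoblots show the same imbalance when each eluate is compared with its own input.

The likeliest explanation is that Cox17 associates preferentially with Mic60, directly or through a close neighbour, with the rest of MICOS recovered secondarily. The next step is a reciprocal pull-down of tagged Mic60, probing for native Cox17 at normal levels, ideally with mild crosslinking in intact mitochondria. The Cox17 pull-down should then be repeated in mic60 and mic10 deletion strains, with inputs checked because subunit stability can change. Loss of the other subunits without Mic60, together with retention of Mic60 without Mic10, would identify Mic60 as the anchor. Binding between purified Cox17 and the soluble Mic60 domain would test whether the contact is direct.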